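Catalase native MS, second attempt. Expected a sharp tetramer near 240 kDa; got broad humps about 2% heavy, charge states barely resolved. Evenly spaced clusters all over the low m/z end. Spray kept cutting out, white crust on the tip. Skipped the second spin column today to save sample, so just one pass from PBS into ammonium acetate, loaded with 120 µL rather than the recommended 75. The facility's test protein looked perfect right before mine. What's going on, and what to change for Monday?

It's almost certainly PBS carryover from the single, overloaded column. Salt explains the extra mass, clusters and crust, and the good test protein points away from the instrument.

On Monday, do two passes through fresh columns, each equilibrated with three or four washes of 200 mM ammonium acetate, pH about 7. Load no more than 75 µL, concentrating first if sample is tight. Spray a few µM tetramer from a new tip.

Check the low m/z end first. If clusters persist, do a third pass or dialyse overnight in a microdialysis cup. If they're gone but the peaks stay broad, raise the in-source activation gradually, backing off if monomers appear.

Any leftovers from today are worth keeping cold, as another pass may rescue them.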